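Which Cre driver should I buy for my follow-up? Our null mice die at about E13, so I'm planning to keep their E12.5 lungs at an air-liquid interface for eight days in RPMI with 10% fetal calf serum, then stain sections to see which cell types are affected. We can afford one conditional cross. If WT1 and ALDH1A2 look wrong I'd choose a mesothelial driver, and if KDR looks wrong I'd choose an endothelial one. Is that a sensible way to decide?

You could buy the wrong mouse. Those three markers lose their in vivo patterns in such cultures even in controls, at least as judged by eye. ACTA2, TAGLN, POSTN and the endothelial marker EMCN stay close to normal.

First stain several control explants together with identically processed uncultured lungs, both E14.5 and roughly age-matched. Score blind, and keep only markers that label the expected structures in cultured and uncultured tissue. If you can't reliably identify mesothelium in control explants, examine it in uncultured E12.5 lungs. Choose your driver only from defects seen with markers that pass.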